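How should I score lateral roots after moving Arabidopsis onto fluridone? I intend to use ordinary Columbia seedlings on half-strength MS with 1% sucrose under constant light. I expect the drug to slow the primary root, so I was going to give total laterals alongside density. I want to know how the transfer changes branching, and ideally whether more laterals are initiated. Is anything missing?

You need a pen mark at each root tip on the day of transfer. In this system, fluridone can raise the number of emerged laterals on the root already present while lowering it on the root that grows later. Your totals would pool those responses, and the higher density would then be easy to dismiss as a result of short roots. Restricting the count to new growth would miss the increase too.

Here is the procedure.

1. Move five-day-old seedlings to fluridone or to mock plates with the same amount of solvent. A workable starting dose is 800 nM.
2. Immediately mark each tip's position on the back of the plate, in both treatments. Everything else depends on this step.
3. Four days later, record four values per seedling: emerged laterals above the mark, emerged laterals below it, and the length of each zone.
4. Compare upper zone with mock upper zone, and lower with mock lower.

Look at the counts first. More laterals above the mark cannot result from dividing by a shorter length. Fewer below the mark may partly result from there being less new root, so present that count with its length.

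Initiation takes more work. Fluridone inhibits phytoene desaturase and raises root auxin, and the early auxin rise may produce extra laterals. Alternatively, primordia that were already there might emerge sooner because the slowed tip uses fewer resources. Grow 12 to 15 seedlings per treatment and count on both day four and day seven. If the controls catch up above the mark, suspect faster emergence. Whether or not they do, count primordia in cleared roots before saying that more were initiated.

Go ahead with marked plates, and word your conclusion in terms of emerged laterals in each zone until you have those primordium counts.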